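When an incidental trait feeds into a score, cases that differ in that trait seem to differ in whatever the score is named for.

Neuroscientists estimate how strongly activity propagates from slow imaging of a fixed set of neurons. The estimate falls when few neurons are recorded, so a sparsely sampled animal seems to have weaker propagation. Comparing at one sufficiently large count is the recommended precaution.

Ecologists often read merged land cover scores as the amount of each habitat. Yet a score also drops where the source maps disagree. A species living in poorly classified country can therefore appear to avoid nearly everything. In both fields, a measuring condition passes for biology.

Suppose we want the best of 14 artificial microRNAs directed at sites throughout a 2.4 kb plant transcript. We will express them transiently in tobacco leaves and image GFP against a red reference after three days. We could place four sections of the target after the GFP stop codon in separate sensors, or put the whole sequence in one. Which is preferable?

With one sensor, the candidates differ in placement, which could enter their scores.

| Case | Wanted | Incidental trait | False reading |
|---|---|---|---|
| Imaging | Propagation | Neuron count | Weak spread |
| Maps | Habitat use | Disagreement | Avoidance |
| Sensor | Silencing | Distance from GFP | Poor guide |

The direction comes from shRNA reporters in human cells, where long inserts can understate knockdown and distant sites tend to look weaker. The mechanism is uncertain and plant silencing differs, so in leaves this remains a suspicion.

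Choose the sections, since sharing a full-length sensor does not ensure fairness. Make each about 400–650 bp, adding a fifth if needed, and test each guide on its own section against that sensor's controls. Unlike neuron counts, distances cannot be equalised afterwards, so this must be done during cloning. To check the suspicion, compare several distant guides in both formats, and confirm finalists on the native transcript.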